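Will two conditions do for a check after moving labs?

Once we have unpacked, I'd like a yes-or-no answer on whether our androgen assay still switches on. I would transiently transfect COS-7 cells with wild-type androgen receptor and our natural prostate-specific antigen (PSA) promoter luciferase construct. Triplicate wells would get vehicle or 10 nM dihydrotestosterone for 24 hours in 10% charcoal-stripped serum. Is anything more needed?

Your dose is 10 nM, which strongly induces the PSA construct in COS-7 cells carrying wild-type receptor. Trouble in that system comes at 1 nM, where PSA barely moves while the simpler response-element reporter GRE2-TATA-Luc responds well. Labs disagree on that gap, so people needing low doses should compare the two themselves at 0, 0.1, 1 and 10 nM.

Your yes-or-no question involves no low dose. Run the two conditions as planned, divide the mean hormone signal by the mean vehicle signal, and accept clear induction as a pass.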